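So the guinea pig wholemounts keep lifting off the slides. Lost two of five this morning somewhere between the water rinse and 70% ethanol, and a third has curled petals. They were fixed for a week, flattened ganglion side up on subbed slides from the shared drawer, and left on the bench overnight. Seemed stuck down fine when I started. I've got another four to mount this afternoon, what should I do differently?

I'd suspect the slides first, since shared ones may be old or thinly coated. Sub a fresh batch by dipping clean slides in warm 1% gelatin with 0.1% chrome alum, drying and dipping again. They need to dry overnight, so leave the four retinas in cold PBS until tomorrow if you can.

The week of fixation probably contributed, because well-fixed retina is springy and sticks poorly. Incomplete drying is the other likely cause. When you mount:

- Rinse out the fixative, remove the vitreous and any pigment epithelium, and deepen the relief cuts until the petals lie flat unaided.
- Wick away the liquid, cover with fixative-dampened filter paper and a second slide, and weight lightly for an hour or two.
- Uncover and leave overnight in a closed jar of formalin vapour in the hood, which crosslinks the tissue to the gelatin.
- Dry for another day or two, then keep water rinses brief and move through the alcohols without agitation.

Take one retina through first. If it lifts whole, suspect the coating, whereas curling edges point to tension or leftover vitreous. If it still won't hold, stain the rest free-floating and mount them afterwards.

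If you still have this morning's floaters, they can usually be remounted. Rehydrate the curled one in PBS and ease it flat with a brush.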